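Dear Tomas,

When a control produces some of the treatment's effect, that portion vanishes from the comparison.

Breed two mice that each carry one disabled copy of Dio3, a gene active in the uterus and placenta, and even their genetically normal fetuses can lag, possibly from altered hormone exposure. Measured against these littermates, the mutants' growth can look fine.

Or inject rats with vancomycin, intending to spare the gut bacteria that oral dosing disturbs. Bacterial metabolites in the blood fall anyway, possibly because bile carries some drug into the intestine. Each design needs a group that escaped the shared exposure.

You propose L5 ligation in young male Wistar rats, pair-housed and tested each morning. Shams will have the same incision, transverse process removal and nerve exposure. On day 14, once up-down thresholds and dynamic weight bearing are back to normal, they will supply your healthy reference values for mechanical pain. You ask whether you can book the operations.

Your shams share the surgery as the littermates share a mother and the injected rats share a drug. Any pain that it leaves will be counted as healthy, making the ligated animals seem less abnormal.

The analogies can't tell you where to look. As it happens, two-week shams can pass both your checks yet overreact to painful forces on the operated side. Some laboratories see this and others don't, so build in a test before booking.

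Add age-matched naive rats. Before surgery and on day 14, give both hind paws filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Score from 0 for nothing to 4 for licking or biting. Measure the curve's area above a score of 1.2, from the preoperative threshold upward, and compare sham and naive changes. If shams show an excess, call them surgical controls, or consider a four-week endpoint and check again there.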